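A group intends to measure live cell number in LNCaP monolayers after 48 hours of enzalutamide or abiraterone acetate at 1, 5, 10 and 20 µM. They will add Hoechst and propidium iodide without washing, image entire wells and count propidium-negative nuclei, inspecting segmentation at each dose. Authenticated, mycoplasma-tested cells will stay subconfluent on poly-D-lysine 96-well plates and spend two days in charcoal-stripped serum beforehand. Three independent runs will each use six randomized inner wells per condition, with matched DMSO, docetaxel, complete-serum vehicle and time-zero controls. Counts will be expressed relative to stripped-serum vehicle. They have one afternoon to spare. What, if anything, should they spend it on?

LNCaP cells attach loosely, so the most obvious way to miscount them is to rinse them off. Poly-D-lysine and staining without a wash address that, while whole-well imaging prevents uneven settling from biasing the choice of fields. Dead cells that float out of focus would matter for a death fraction, but they do not belong in a live count.

Could the drugs distort the signal? They might change metabolism or cell size, but a count of nuclei depends directly on neither. Abiraterone acetate may precipitate at the upper doses, and clumped or fragmented nuclei can confuse the software. Subconfluent cultures and inspection of segmentation at every dose already cover the resulting counting errors. Some early apoptotic cells will exclude propidium, which is an ordinary limit of defining life by membrane integrity.

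Is stripped serum the deeper problem? With little androgen present, the cells will grow slowly and enzalutamide will have little receptor activity left to block, so 48 hours may produce only a small difference. Effects at 20 µM also need not be specific to androgen signaling. However, the stated aim is live cell number under these conditions, and a flat curve would be a valid answer. Adding androgen would ask a different question.

Would they be able to interpret that flat curve? The time-zero counts show how much the vehicle wells grew, and the complete-serum wells show how much stripping restrained them. Docetaxel provides a reference for an active drug, although its effect may also be muted in slowly dividing cells. Time zero further distinguishes slowed growth from net loss, and stripped-serum vehicle is the correct denominator because it differs from the treated wells only by drug.

Matched DMSO, randomized inner wells and three independent runs deal with solvent, position and day-to-day variation. Cell identity and mycoplasma have been tested. An afternoon's pilot could not reproduce the two-day exposure, and would reveal little that the first run will not.

Nothing here needs the spare afternoon, and they should run the experiment as planned.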